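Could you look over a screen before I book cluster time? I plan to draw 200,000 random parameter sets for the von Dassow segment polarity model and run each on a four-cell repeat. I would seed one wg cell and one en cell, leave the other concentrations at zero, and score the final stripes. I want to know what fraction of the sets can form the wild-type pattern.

Change the starting state first, because those zeros will hide most of the sets you want to count. Embryos express ci and ptc before en. Starting that subnetwork at steady state outside the en stripe, with WG equilibrated too, gives about six times as many successes in this model.

Do the following separately for each of your 200,000 draws.

1. Hold EN and HH at zero and solve the five steady-state equations for ci, CI, CN, ptc and PTC.
2. Put those values in the three cells outside the en stripe, including the wg cell. Keep all five at zero in the en cell.
3. Set wg to 1 in its cell, and en and EN to 1 in the posterior neighbor.
4. Set intracellular and extracellular WG to their transport and decay steady state for that wg pattern. Leave everything else at zero.

The WG step seems to add little, so spend your coding care on the first two. Keep your stripe scoring, and book the cluster once this initialization is inside the sampling loop.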